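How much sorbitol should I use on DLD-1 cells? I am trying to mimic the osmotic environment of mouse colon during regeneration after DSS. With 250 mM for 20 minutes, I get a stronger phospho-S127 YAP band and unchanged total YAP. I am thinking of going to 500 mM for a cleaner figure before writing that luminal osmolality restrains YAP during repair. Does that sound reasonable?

Go down to 100 mM and keep the 20 minute exposure. Colonic contents gain only around 100 mOsm/kg during early regeneration, and each mM of sorbitol supplies about 1 mOsm/kg, so you are already well beyond the tissue.

That matters because the response changes sign. Your stronger band is expected at 200 mM and up, where LATS is activated. Near 100 mM, YAP phosphorylation should instead fall and its targets should rise, which would overturn your proposed sentence.

Make 1 M sorbitol in medium and pipette 222 µL into 2 mL, using plain medium for the control. Quantify phospho-S127 and phospho-S381 against total YAP, then check CTGF and CYR61 by qPCR. If the change is subtle, add replicates and leave the concentration alone. For mechanism, try an OXSR1 knockout, which should eliminate the mild response. NLK appears to be dispensable for it.

Be aware that the evidence is limited and not every lab gets the same result. The crossover is probably between 100 and 200 mM, so check yours with 0, 50, 100, 200 and 400 mM on equally confluent wells.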